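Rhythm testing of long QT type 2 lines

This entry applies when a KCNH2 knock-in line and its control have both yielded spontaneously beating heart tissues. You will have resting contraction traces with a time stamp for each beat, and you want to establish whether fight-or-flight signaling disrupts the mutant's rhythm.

Beat timing under stress arises from both muscle and nerves, and KCNH2 variants can make sympathetic nerves hyperexcitable.

1. Fuse genotype-matched sympathetic organoids to the tissues for six weeks, because isoprenaline bypasses neurons and can make mutants steadier.
2. Record baseline, then apply 100 nM atropine to block cholinergic input.
3. Excite the neurons with 30 µM nicotine.
4. Compare interval standard deviation with baseline and controls within the first 30 seconds, since responses can fade.
5. Do not dismiss propranolol-resistant irregularity, because neuronal triggering can survive beta-blockade.
6. Challenge neuron-free tissues too, as validation remains limited.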